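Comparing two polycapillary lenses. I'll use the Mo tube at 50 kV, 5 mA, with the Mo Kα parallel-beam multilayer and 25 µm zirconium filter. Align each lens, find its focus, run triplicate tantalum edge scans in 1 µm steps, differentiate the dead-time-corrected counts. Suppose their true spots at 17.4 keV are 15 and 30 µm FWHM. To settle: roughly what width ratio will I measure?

At 50 kV the continuum extends past 35 keV, where the multilayer can reflect in second order at the Kα angle. The zirconium will not discriminate against that harmonic, since 25 µm passes roughly three quarters at both 17.4 and 35 keV. Polycapillary spot size scales approximately with the critical angle, and so inversely with energy, meaning that a strong hard component would narrow the measured profiles.

It would need to be a sizeable share of the detected counts to do so. The multilayer accepts only a thin slice of continuum near 35 keV, which is weak beside the Kα line, and reflects it less efficiently in second order. The lenses then transmit it less well than 17.4 keV. As a rough estimate, that leaves a percent or less of the counts. Kβ at 19.6 keV is off the Bragg peak and above the zirconium edge, so it is suppressed twice, while continuum within the first-order passband focuses essentially as Kα does. What little contamination survives narrows both spots in similar proportion. The beam can be treated as monochromatic for this comparison.

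The 1 µm steps give about 15 and 30 points across the two widths, so differentiation adds negligible broadening. I'll fit each dead-time-corrected derivative for its FWHM and take the uncertainty from the triplicates.

I expect widths close to 15 and 30 µm, giving a measured ratio of about 2.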